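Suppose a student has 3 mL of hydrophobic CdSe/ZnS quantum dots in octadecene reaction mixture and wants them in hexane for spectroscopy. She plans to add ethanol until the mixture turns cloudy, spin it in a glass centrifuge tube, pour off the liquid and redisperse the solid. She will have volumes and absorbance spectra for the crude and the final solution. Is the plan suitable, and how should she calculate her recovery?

A hasty ratio of the two absorbance readings would confuse concentration with amount, since the samples differ in volume and dilution. The right expression follows from tracking the dots.

First, consider what separates them from the liquid. Ethanol makes the dots agglomerate. That would be no assurance of capture if they had to cling to glass beads in a flowing stream. Such agglomerates do not visibly adhere to flat slides, their retention in packed beds is unresolved, and methanol is an established loading solvent for silanized beads. Here, however, the tube is spun. The agglomerates are denser than the liquid and sediment into a pellet whether or not they adhere to glass, so ethanol does exactly what is needed.

Second, relate the signal to concentration. For a clear dispersion in the instrument's linear range, the blank-corrected absorbance at the first exciton peak is A = εlc, where ε is the molar absorption coefficient, l is the path length and c is the dot concentration in the cuvette.

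Third, convert concentration to amount. If an aliquot was diluted by a factor D from a sample of total volume V, that sample contains n = ADV/(εl) moles of dots.

Fourth, take the ratio. With the same cuvette and an unchanged exciton peak, ε and l cancel:

Recovery = (A × D × V) for the product / (A × D × V) for the crude.

Finally, collect those quantities at the bench. She should measure a diluted aliquot of crude and note the volume actually processed. She then adds ethanol, spins, decants and redisperses the pellet in a known volume of hexane. That solution should be clear when read, because scattering inflates absorbance. Any dots poured away with the supernatant will show up as a recovery below one.

She should go ahead with ethanol precipitation and centrifugation as planned.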